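An injured cell may stop displaying the molecule by which it is recognised, so a search for that molecule overlooks the cells that changed most.

Microglia, the immune cells of the brain, are commonly collected by their surface CD11b. If they develop without Arp2/3, a regulator of actin, a strongly altered subset carries little CD11b. The reason is unsettled, but a standard collection risks leaving that subset behind.

Cultured inner ear tissue shows a similar pattern. High-dose cisplatin almost abolishes the hair cell protein MYO7A, probably by halting its manufacture. The cells seem to have died, although their actin bundles and nuclei are still in place.

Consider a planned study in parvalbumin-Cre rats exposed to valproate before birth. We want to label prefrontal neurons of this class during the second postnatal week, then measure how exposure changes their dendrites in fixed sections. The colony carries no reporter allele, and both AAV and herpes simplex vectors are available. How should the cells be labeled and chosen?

The class is defined by a gene that the exposure may turn down. If parvalbumin behaves like CD11b or MYO7A, choosing cells by antibody would favour the least disturbed and could hide dendritic changes. We need something that persists, as the hair bundle does.

Cre is a candidate. In neonatal mice it can remain in neurons that recently lost detectable marker transcript and protein, allowing viral labeling without a reporter allele. Its persistence has no established mechanism or duration, and in rats it is only a possibility.

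First, therefore, stain exposed and control rats for Cre at the intended injection age, alongside parvalbumin protein and, separately, transcript. If affected cells are accessible, the marker-negative fraction should rise while total Cre counts hold steady. In that event, inject a Cre-dependent herpes vector promptly, check expression at three days, and sample all labeled neurons regardless of parvalbumin. If Cre counts fall, test an earlier age or use a permanent lineage label.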